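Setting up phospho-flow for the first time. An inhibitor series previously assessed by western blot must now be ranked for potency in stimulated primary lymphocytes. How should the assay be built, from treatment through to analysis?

Build it as a 96-well assay with formaldehyde fixation and methanol permeabilisation, and rank compounds by IC50. Use a flow-validated antibody against the site you blotted, and first run a stimulation time course and dose response, choosing the peak time and a dose giving about 80% of maximum.

Rest PBMCs for one to two hours at 37°C, then plate about 500,000 per well. Preincubate with inhibitors for an hour, using ten threefold dilutions from 10 µM, with constant serum and 0.1% DMSO. Include unstimulated, stimulated vehicle and reference inhibitor wells on every plate. Cytokines typically need 15 minutes for STAT phosphorylation, while antigen receptor signals often peak within two to five.

Stop by adding formaldehyde directly to 2% for ten minutes, in the same order as the stimulus so that timing matches. Wash, resuspend thoroughly and add ice-cold 90% methanol for 30 minutes. Wash twice in PBS with 1% BSA, then stain with titrated antibodies for an hour at room temperature. Methanol damages some surface epitopes, so test your lineage clones first, and add PE or APC conjugates only afterwards. Any fixable viability dye must go on before fixation, conveniently before treatment.

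Collect at least 5,000 live singlets per subset of interest. Use median fluorescence, scale it between unstimulated and stimulated vehicle controls, and fit four-parameter curves for each donor. Test all compounds side by side in at least three donors, then report geometric mean IC50 with confidence intervals and maximal inhibition. Treat differences under about twofold cautiously.

If the stimulation window is below roughly threefold, try a brighter conjugate or a stronger downstream readout, such as phospho-S6 where appropriate. Detergent permeabilisation preserves surface markers better, but works poorly for phospho-STATs. Check unstained, top-dose cells for compound fluorescence, which could mask inhibition. If the phospho channel shifts, subtract the median of dose-matched cells lacking the phospho antibody before scaling. Include a strong and a weak inhibitor from the westerns in your pilot. Some reordering is reasonable, since blots average across cell types and serum binding alters potency.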